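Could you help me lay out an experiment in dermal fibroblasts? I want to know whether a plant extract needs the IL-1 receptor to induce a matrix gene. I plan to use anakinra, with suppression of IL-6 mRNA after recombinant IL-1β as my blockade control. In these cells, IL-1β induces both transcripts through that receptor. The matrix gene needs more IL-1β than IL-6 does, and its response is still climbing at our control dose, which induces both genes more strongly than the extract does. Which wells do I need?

Your IL-6 control will do the job.

A marker can mislead when the gene under study is already at its ceiling with very little ligand. Fas in primary human proximal tubular cells is such a gene, and it can stay induced while anakinra removes about nine tenths of the IL-1β transcript. Your matrix gene, however, responds through the same receptor as your marker, is less sensitive, and is unsaturated over the range you need. A signal too weak to sustain IL-6 cannot keep it fully induced, so you can skip a separate antagonist titration.

1. Seed matched wells for six conditions: vehicle, anakinra alone, IL-1β, IL-1β with anakinra, extract, and extract with anakinra. Keep the extract's solvent equal throughout.
2. Pretreat with your usual nontoxic anakinra dose, and leave it in during stimulation.
3. Add the extract or your control dose of IL-1β. Harvest at the time for which you know the two genes' responses, and check viability in parallel wells.
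4. Measure both transcripts by qPCR, normalizing to reference genes that are stable under these treatments. Repeat with independent cultures.
5. Confirm that anakinra strongly suppresses the IL-6 response to recombinant IL-1β. If it does not, sort out the reagent or its dose before going further.
6. Compare the matrix gene's response to extract with and without anakinra, using the anakinra-only wells to account for any shift in baseline.

If the response falls, IL-1 receptor signaling contributes to it. Word that conclusion in terms of the receptor, since anakinra blocks the action of both IL-1α and IL-1β there. If the response is unchanged and the IL-6 control is strongly suppressed, report that as evidence that the extract does not need the receptor to induce your gene.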